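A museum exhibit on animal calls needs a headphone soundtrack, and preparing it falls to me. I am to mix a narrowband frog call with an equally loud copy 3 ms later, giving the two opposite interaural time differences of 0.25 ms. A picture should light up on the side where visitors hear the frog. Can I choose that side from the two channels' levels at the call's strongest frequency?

With broadband noise at these settings, people mostly hear the leading side even when one band is louder on the lagging side. My call is narrowband, so its local level difference may still decide, but that noise effect gives me reason to check.

I'll calculate 20 log10 of the right-to-left amplitude ratio in every band the call occupies, looking for changes of sign. Then I'll play the mixture and its mirror image to listeners, allowing two-image reports and asking which is clearest. The picture will go on the side they favor.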